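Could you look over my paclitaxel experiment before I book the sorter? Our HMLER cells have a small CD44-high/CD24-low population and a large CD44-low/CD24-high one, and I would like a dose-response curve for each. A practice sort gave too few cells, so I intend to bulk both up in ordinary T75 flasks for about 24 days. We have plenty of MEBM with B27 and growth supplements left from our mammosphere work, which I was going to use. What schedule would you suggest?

Change the expansion medium before you plan anything else. In ordinary flasks, your mammosphere medium is likely to lose the CD24-high fraction altogether. The stem-like fraction will grow, but can generate epithelial CD44-low/CD24-high cells by day 14, so its curve would describe a mixture. In supplemented medium with serum, both can hold their identities for roughly a month, which covers your 24 days.

1. On day zero, sort each population to better than 99.5% purity.
2. Plate both on tissue-culture plastic in 1:1 DMEM:F12 containing 10% foetal calf serum, EGF (10 ng/mL), insulin (10 µg/mL) and hydrocortisone (0.5 µg/mL), plus penicillin/streptomycin. Include puromycin (1 µg/mL) only if your stock is resistant.
3. Count cells at each passage and let those counts determine densities and split times for each fraction, as no optimum is known.
4. Run CD44/CD24 flow on days 7, 14 and 21 and on dosing day, with the parental line as your gating reference. Confirm that stem-like cells remain mesenchymal, vimentin-positive and cytokeratin-14-negative. Cobblestone patches or a gain in CD24 mean you should inspect the medium before rebooking the sorter.
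5. Around day 10, put spare cells into ultralow-attachment 96-well plates at 5,000 per well. Dissociate and replate a week later. Expect new spheres from the stem-like fraction and only minute aggregates from the other.

This advice rests on limited work in one model, and findings elsewhere are mixed. Use your next practice sort to grow both fractions for 14 days in each medium you are considering, comparing viability, markers and morphology. Serum has not been shown to be the decisive ingredient, so a different serum-free formulation, such as MEGM with pituitary extract, might also pass.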